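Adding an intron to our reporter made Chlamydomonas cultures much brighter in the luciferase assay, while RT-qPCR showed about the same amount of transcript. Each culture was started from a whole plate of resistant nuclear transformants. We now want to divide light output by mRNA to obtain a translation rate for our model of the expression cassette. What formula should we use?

Start with the denominator. If a fraction f of clones express at mean level m, measured RNA is roughly f × m + b, with background b. As f shrinks, both cultures approach b, so activity divided by RNA can mimic improved translation.

First screen equal numbers of clones for luciferase, and report f. If few express, measure activity and RNA in each construct's best five, then divide. That ratio describes top expressers only. Evidence for this masking is sparse and varies between labs, so check your RNA signal against parental and no-reverse-transcriptase controls.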